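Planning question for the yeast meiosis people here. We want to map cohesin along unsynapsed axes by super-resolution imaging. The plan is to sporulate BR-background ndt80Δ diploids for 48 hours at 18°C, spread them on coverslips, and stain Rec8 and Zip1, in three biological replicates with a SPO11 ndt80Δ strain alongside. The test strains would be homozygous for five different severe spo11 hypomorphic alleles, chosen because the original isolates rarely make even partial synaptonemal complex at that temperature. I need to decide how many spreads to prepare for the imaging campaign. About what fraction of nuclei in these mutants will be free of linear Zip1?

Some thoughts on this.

The obvious estimate is nearly all of them, perhaps 90%. Synapsis in budding yeast depends on Spo11 breaks, and these alleles rarely support it. But were the original isolates arrested? I take them to be NDT80 strains, since the deletion is part of your plan.

How could most nuclei end up with linear Zip1 instead? A hypomorph makes breaks slowly, but it still makes them. With Ndt80 present, a cell with few breaks triggers little checkpoint delay and leaves prophase. That ends break formation and dismantles any synaptonemal complex. Without Ndt80, the window stays open. Unsynapsed chromosomes also remain competent for breaks, because synapsis is what normally shuts them down. Breaks can therefore accumulate, and each successful initiation can spread Zip1 along a chromosome.

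Does the cold prevent this? The original phenotype was scored at the same temperature, so the arrest is the real difference. Meiosis is slow in BR at 18°C, and some cells will still be early at 48 hours. That preserves some unsynapsed nuclei, but early ones may lack mature axes. I expect the leading cells to have had extra time in prophase.

Could the alleles be too weak to catch up? One that is nearly null might be. Yet occasional synapsis in the original isolates suggests residual activity. Could polycomplexes mislead the scoring? They could, but they are usually distinguishable because they do not follow Rec8 axes.

On balance, I expect nuclei free of linear Zip1 to be a minority of those with developed axes. I would budget on about 20%, with wide variation among alleles. I am moderately confident of the shift, and the number is only a planning guess. That means roughly four to five times the spreads you would otherwise need. Score one pilot spread per allele under your exact conditions before booking the campaign.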